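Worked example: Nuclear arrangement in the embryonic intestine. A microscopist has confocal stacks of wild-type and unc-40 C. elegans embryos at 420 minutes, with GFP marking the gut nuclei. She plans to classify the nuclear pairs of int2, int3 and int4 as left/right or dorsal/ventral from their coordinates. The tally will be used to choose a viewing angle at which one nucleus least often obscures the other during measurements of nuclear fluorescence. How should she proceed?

She should use the coordinates as planned. Nuclear positions mislead when they stand in for ring rotation, because cells that remain left and right can contain dorsal and ventral nuclei. That question requires membrane-labelled boundaries scored against the midlines. Her choice of viewing angle, however, depends only on where the nuclei themselves lie, which GFP shows directly. She therefore joins the two nuclear centres in each ring, classifies that line by the nearer body axis, and tallies each genotype. She then chooses a view roughly perpendicular to the commonest orientation.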